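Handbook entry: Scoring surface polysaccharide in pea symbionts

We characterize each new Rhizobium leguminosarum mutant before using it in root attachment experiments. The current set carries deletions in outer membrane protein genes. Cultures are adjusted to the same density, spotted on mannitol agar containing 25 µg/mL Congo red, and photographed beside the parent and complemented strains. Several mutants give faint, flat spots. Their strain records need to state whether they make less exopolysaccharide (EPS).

Congo red at this concentration can inhibit envelope mutants, leaving less material to stain. Complementation also restores dye resistance, so rescue does not settle the cause.

1. Spot all strains, including an EPS-deficient control, with and without dye. Thin growth only on dye suggests toxicity.
2. Plate tenfold dilutions on both media in triplicate, because dense spots hide losses. Divide CFU/mL with dye by CFU/mL without it to obtain plating efficiency. The parent's efficiency divided by the mutant's gives fold sensitivity.
3. Stain separate plates with calcofluor white and trypan blue for independent evidence. Try 50 and 20 µg/mL, respectively, lowering either if growth suffers. These amounts come from Myxococcus, so confirm that our parent stains and our negative control stains poorly.
4. Test sensitive mutants against vancomycin, rifampin and ampicillin. Increased susceptibility to only the first two supports a leaky outer membrane.
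5. Record reduced EPS when several stains are weaker at comparable growth. Record poor survival with otherwise normal staining as Congo red sensitivity with no detectable EPS defect. A strain can have both defects.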